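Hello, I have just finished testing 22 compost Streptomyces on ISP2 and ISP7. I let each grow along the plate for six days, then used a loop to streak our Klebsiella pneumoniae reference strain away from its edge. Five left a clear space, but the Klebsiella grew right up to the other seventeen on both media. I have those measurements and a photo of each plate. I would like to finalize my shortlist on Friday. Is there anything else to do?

Keep the seventeen for now, and reopen the photos, starting with ISP7. On that medium, Klebsiella sometimes grows beside an active Streptomyces but thins or vanishes farther along. A zero gap misses this paradoxical zone. The evidence is too limited to predict whether you will find any.

Your loop could also have caused distant thinning by running out of cells, so repeat before rejecting anything. Swab a fresh 0.5 McFarland suspension evenly in full-length streaks, about 2 cm apart, and mark their ends. Include replicate plates without Streptomyces, matched for medium and age, and check that they grow uniformly.

Read every streak from end to end. For each stretch that is bare, or thinner than the controls' range, subtract its starting distance from its ending distance. Keep separate totals for bare and thin stretches. Note whether growth beside the producer is solid or consists of single, possibly resistant colonies.

Shortlist isolates with distant inhibition alongside your five, and check that it stays in place when you streak the other way. Drop only those whose streaks match the controls all along.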